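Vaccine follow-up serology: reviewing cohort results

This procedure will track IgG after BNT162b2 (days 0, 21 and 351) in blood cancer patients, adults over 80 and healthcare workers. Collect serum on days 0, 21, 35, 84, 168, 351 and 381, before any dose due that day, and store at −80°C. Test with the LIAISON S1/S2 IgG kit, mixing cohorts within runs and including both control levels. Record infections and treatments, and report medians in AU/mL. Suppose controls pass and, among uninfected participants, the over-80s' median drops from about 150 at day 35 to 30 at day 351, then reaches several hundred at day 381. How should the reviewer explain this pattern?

The first thing I would check is whether the time points are comparable. Day 35 sera are stored longest, but IgG is stable at −80°C, and any loss would shrink the apparent decline. Mixing cohorts within runs does not cancel drift between visits, yet drift large enough to produce a fivefold fall and a tenfold rebound would hardly escape both controls.

The antibodies also change. Later IgG generally binds more avidly than early IgG, and neither necessarily behaves like the calibrator, so AU/mL reflects binding quality as well as amount. The kit also tops out at 400 AU/mL without dilution. These features limit exact fold comparisons, and capping could understate the boost, but they would not create this pattern. Dilute any over-range samples before comparing peaks or cohorts.

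Excluding infected participants and losing frail ones can change who contributes to each median. That would require drastic turnover to explain swings this large, especially within the final 30 days, and looking at participants with all three samples will confirm it.

The reviewer should explain this as ordinary waning followed by a booster recall response. Day 35 is near the peak after dose two, and levels then fall as short-lived antibody-secreting cells disappear and their IgG clears. The day 351 sample precedes dose three, so it is the trough. By day 381, memory B cells have generated new antibody-secreting cells, raising binding IgG above the earlier peak. This supports preserved immune memory in the over-80s, although it does not quantify protection.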